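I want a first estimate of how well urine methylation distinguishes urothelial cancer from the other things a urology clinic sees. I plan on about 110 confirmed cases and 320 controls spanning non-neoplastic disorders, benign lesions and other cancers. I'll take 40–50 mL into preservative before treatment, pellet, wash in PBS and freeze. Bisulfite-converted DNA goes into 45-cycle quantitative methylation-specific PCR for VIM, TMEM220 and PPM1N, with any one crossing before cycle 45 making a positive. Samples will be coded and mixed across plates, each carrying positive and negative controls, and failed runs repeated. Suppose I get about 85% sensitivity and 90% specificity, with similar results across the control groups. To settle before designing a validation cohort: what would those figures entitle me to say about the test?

Methylation-specific PCR was developed on cell lines and tissue, where DNA is plentiful and much of it comes from tumour. Urine pellets can be sparse or dominated by leukocytes, and bisulfite destroys part of what you recover. Plate controls won't reveal an individual sample with too little DNA. However, 40–50 mL of preserved urine usually supplies enough, and any cancers missed this way already count against your 85%. Empty samples could flatter specificity, but even if a tenth of controls were empty, specificity among the rest would still be about 89%.

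The method also relies on unmethylated DNA staying silent. Incomplete conversion or late mispriming could matter when any of three markers counts up to cycle 45. Your controls measure that cost directly, though: all sources of false positives together amount to about 10%. Similar results across control groups, mixed across plates, argue against inflammation or batch effects creating the separation.

You could therefore say that this panel, with its preset rule, distinguishes urothelial cancer from relevant urological conditions in your case-control sample, with about 85% sensitivity (95% interval roughly 77–91%) and 90% specificity (roughly 86–93%). That gives likelihood ratios near 8.5 and 0.17, a sound first estimate that justifies validation. Lock the assay and rule, then test consecutive patients from the intended clinic population, whose prevalence and stage mix will determine predictive values and whether any could safely skip cystoscopy.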